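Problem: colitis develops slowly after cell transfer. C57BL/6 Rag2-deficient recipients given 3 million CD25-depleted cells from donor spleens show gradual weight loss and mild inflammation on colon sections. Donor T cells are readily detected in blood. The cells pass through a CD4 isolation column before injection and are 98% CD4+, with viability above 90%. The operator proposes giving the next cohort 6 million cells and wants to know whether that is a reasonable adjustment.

Raising the dose can prevent colitis when the inoculum supplies three things together: roughly 6 million conventional CD4 cells, a substantial B cell population, and residual CD25−Foxp3+ cells. That combination occurs with large transfers of CD25-depleted whole spleen and allows regulatory T cells to be rebuilt. Here the cells have been through CD4 isolation. At 98% purity, a dose of 6 million contains at most 120,000 other cells, so the B cell population is effectively missing. Purified CD4 cells remain colitogenic at 6–10 million, and the increase is reasonable.

Proceed as for any dose adjustment.

1. Prepare the cells with the same CD4 isolation and CD25 depletion. Keep them cold and inject them promptly.
2. Run the usual purity and viability checks on the final suspension. Divide the target dose by the CD4+CD25− fraction to obtain the number of viable cells to inject. For a fraction of 0.98, that is about 6.1 million.
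3. Match recipients for age and sex, and keep the injection route and volume unchanged. Include a few mice at 3 million for comparison, and spread both doses across cages.
4. Record baseline weights, then follow weight, stool consistency and general condition. Check daily once signs appear, and apply the approved humane endpoints.
5. Collect colons at the same planned time in both groups, and have the sections scored blind.
6. Adopt the higher dose if it gives the severity and consistency that the experiment needs.

Expect colitis at the new dose, although twice the cells will not necessarily halve the time to onset. If disease stays mild in both groups, allow a longer course and review the usual influences, including recipient microbiota, diet, supplier and recent antibiotic exposure. No additional depletion or sorting step is needed.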